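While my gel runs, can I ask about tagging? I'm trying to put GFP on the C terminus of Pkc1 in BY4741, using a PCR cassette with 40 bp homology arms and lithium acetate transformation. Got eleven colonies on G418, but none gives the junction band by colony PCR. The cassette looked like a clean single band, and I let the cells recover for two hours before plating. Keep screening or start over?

Rescreen those eleven once, and start a culture for another transformation meanwhile. With 40 bp arms, eleven wrong colonies is possible, but colony PCR failure is the first thing to exclude.

1. Test the PCR. Restreak on G418, then heat a little of each clone in 100 microlitres of 200 mM lithium acetate with 1% SDS at 70 degrees for five minutes. Add 300 microlitres of ethanol, spin, wash with 70% ethanol and resuspend in 100 microlitres of water. Spin again and use 1 microlitre.

2. Check the locus. Pair a forward primer about 300 bp before the stop with reverse primers in GFP and downstream of the gene, including the parent as a control. A wild-type band without a junction band means the locus is untagged, while no band from the parent means the PCR failed.

3. Check the design. The forward arm should end just before the stop codon and continue in frame into the tag, and the reverse arm should be the reverse complement of downstream sequence.

4. If the clones are wrong, transform again with 1 to 5 micrograms of cassette, log-phase cells and 40 minutes at 42 degrees. Recover for three to four hours in YPD before plating on 200 micrograms per mL G418, or plate on YPD overnight and replica plate. Screen about 24 colonies that survive restreaking.

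If that fails too, extend the arms to 60 bp, or to a few hundred by fusion PCR, which greatly improves targeting.

PKC1 is essential, but C-terminal GFP fusions are viable, so the tag is unlikely to be the obstacle. Sequence the junction in your positives, check growth at 37 degrees, and look for fairly faint signal at small bud tips and bud necks.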